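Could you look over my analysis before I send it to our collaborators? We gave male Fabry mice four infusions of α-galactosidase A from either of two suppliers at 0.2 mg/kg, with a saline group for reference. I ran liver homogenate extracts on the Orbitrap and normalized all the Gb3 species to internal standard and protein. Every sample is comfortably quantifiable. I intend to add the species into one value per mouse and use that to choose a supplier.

Go ahead with the summed Gb3. Compare suppliers on log-transformed totals, back-transform the difference and its confidence interval to get a ratio, and show the percentage remaining relative to saline.

Summing causes trouble when the tissue is kidney, whose mono- and di-hydroxylated Gb3 persists through enzyme treatment and shrinks apparent differences. That calls for measuring three classes and ranking on the non-hydroxylated one. Your samples are mouse liver, which lacks those persistent species, so the total already tracks the substrate that responds and is a sound basis for your choice.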